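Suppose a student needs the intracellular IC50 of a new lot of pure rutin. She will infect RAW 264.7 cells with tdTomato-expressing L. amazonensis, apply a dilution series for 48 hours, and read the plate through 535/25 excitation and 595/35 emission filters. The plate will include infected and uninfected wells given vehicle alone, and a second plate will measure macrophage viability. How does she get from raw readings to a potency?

She should normalize the fluorescence to her controls and fit the curve in the ordinary way. The justification comes from what contributes light to a well.

Write the reading at dose c as F(c) = B + kN(c) + D(c). Here B is the baseline from cells, medium and plate, N is the parasite load, k is the signal per parasite, and D is any background that the treatment adds. Ordinary normalization works when D is negligible.

That condition fails for the flavonol aglycones galangin, fisetin and morin. At tens of micromolar they add enough background to conceal the fall in parasites, and their potency has to come from counting stained amastigotes. Rutin, however, is a glycoside. With these cells, parasites and filters it gives no detectable background, and its IC50 is similar by fluorescence and by microscopy. She can drop D, and the calculation follows.

1. Average the uninfected vehicle wells to estimate B.
2. Subtract B from every infected reading. This leaves kN(c) in treated wells and kN(0) in infected vehicle wells.
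3. Divide the treated value by the control value. The constant k cancels, leaving the fraction of the parasite load that remains.
4. Convert that fraction to inhibition, which is 100 × [1 − (F(c) − B)/(F(0) − B)].
5. Fit inhibition against concentration by nonlinear regression to obtain the IC50. If inhibition stays below half throughout, report the IC50 as greater than the highest dose.
6. Obtain the CC50 from the viability plate after the same 48 hours, and calculate selectivity as CC50/IC50. This shows how far the effect on parasites is separated from harm to their hosts.

Every quantity she needs comes from the two plates already planned. She should run them and report the fluorescence IC50 for rutin.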